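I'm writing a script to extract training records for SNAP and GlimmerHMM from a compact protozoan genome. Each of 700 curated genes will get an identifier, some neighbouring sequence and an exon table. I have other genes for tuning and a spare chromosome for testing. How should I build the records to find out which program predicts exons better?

Be careful about anything your script fixes for both programs at once. Tools have different working ranges, so one value may hobble one of them. Enzymes that digest plant walls get misranked like this when all are tested at one acidity.

Your equivalent is the neighbouring sequence. Using the conventional 1,000 bases instead of 250 can lower SNAP's exon scores by up to ten points without hurting GlimmerHMM, tilting your verdict. The effect is unexplained, and genomes may differ.

Flank length can be as influential as gene count, so make it a separate argument for each program. Generate 250-, 500- and 1,000-base versions of all 700 records, with exon coordinates shifted to match. Train on each, choose each finder's best length on the tuning genes, and test those two models once.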